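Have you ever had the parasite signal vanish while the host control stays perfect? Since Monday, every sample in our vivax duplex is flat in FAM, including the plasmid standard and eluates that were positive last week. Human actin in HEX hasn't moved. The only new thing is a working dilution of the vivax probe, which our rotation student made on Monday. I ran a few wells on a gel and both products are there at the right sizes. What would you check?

The new probe dilution is almost certainly the problem. The gel shows that the vivax target is amplifying, so you're only failing to detect it. In order of likelihood:

1. The probe is too dilute or missing, perhaps through a µM/nM slip or diluting a working aliquot as though it were stock.
2. The wrong tube was used, such as a primer or another species' probe.
3. The probe was damaged by strong light or contaminated diluent, though complete failure from day one makes this less likely.

Compare raw FAM fluorescence, without baseline subtraction, between this week and last. A much lower baseline suggests little or no FAM probe, a normal one suggests the wrong FAM probe, and a high, flat one suggests degradation.

Then make a fresh dilution from the original stock, typically 10 µL of 100 µM plus 90 µL of TE for 10 µM. Run old and fresh side by side at your usual concentration (often 200 nM), with plasmid and no-template controls. Do it with the student, since seeing which tubes they pick may explain everything.

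If both fail, check the FAM settings against last week's run file, then try another FAM assay. If that works, reorder the probe. Once the signal is back, rerun everything since Monday from the existing eluates, as those negatives are invalid.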